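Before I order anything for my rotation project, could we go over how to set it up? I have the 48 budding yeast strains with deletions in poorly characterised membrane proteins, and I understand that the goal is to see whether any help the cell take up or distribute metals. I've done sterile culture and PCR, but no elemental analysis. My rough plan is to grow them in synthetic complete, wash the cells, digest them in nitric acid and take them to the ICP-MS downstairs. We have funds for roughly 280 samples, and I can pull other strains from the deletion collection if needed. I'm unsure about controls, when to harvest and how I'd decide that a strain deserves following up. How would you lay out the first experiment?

I'd run four independent cultures per mutant, one per batch in randomised positions (192 samples). Add 24 parental wild types, 12 digestion blanks and four each of pmr1, smf1, zrt1 and fet3 deletions as positive controls. That leaves 12 for a pilot and 24 for retests.

Run the pilot first, agreeing the digestion with the facility. Harvest 10 mL at OD600 0.8, matching density rather than time, since growth stage changes metal content. Wash twice with cold 1 mM EDTA and twice with ultrapure water. Order trace-metal-grade nitric acid and metal-free polypropylene tubes.

Request molybdenum too, since iron uptake mutants can accumulate it while total iron looks normal. This may need post-diauxic cells, so pilot fet3 and wild type at both stages.

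Normalise to OD and each batch's wild types. Follow up consistent shifts exceeding both 20% and three wild-type standard deviations, favouring normal growers, and confirm those deletions by PCR. For low iron, low copper or high molybdenum, test growth under iron chelation and on glycerol, since respiratory defects also raise molybdenum.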